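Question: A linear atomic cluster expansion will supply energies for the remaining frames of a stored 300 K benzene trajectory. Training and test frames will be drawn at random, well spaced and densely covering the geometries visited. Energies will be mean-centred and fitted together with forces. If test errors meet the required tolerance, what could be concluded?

Model answer: Centring fixes part of the model by assumption, and fitted terms inherit the error of such choices. Perfusion MRI, for example, overstates grey matter blood flow when neighbouring fluid is assumed to give no signal. Here, centring makes free atoms as stable as the molecule. Probably because the fit then needs no binding well, unsampled barriers can become drops, which is why extrapolation calls for isolated-atom references.

That failure requires geometries outside the training distribution. These frames all come from the densely sampled trajectory, so the task is interpolation and the test set represents it. We could conclude that the model is adequate for these frames. Keep the mean-centring and evaluate them as planned.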